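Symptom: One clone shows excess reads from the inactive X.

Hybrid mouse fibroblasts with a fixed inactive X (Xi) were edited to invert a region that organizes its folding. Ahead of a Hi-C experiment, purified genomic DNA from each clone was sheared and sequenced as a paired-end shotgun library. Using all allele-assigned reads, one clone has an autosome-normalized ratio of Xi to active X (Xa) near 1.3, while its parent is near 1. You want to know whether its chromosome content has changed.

Assessment: A false Xi excess can arise when Hi-C read ends are treated as coverage. Intrachromosomal contacts overcount the Xi, sometimes more strongly after structural editing, so those libraries call for interchromosomal pairs only. These reads, however, come from purified, sheared DNA. No contacts were captured, and nuclear folding has no bearing on the counts. Ordinary coverage analysis with all reads is correct. Filtering for interchromosomal pairs would leave mostly chimeras, mapping errors and rearrangement junctions.

Procedure:

1. Remove duplicates and retain confidently mapped pairs, for example those with mapping quality of at least 30.
2. Assign fragments to a parental strain by their variants, counting each fragment once.
3. For each chromosome, tally I, the count from the strain supplying the Xi, and A, the count from the other strain.
4. Examine I/A on every autosome and leave clear outliers out of the baseline, since cultured fibroblasts are often aneuploid.
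5. Compute Xi/Xa = [I(X)/A(X)] / [ΣI/ΣA], with sums over the retained autosomes. This corrects general allelic mapping bias.
6. Normalize the individual autosomes in the same way and see whether X falls outside their spread.
7. Plot each allele's depth along X to distinguish a whole-chromosome change from a segmental one.

Interpretation: If the autosomes cluster tightly around 1 and the excess spans the X, accept 1.3 as a real imbalance. The simplest explanation is an extra copy of the Xi in roughly 30% of cells.

Action: Obtain absolute counts by karyotyping or X-paint FISH, because a bulk ratio cannot reveal how many chromosomes each cell holds. Use Xist RNA FISH to check that the additional copy is inactive. If the planned experiment requires one Xi and one Xa, subclone the line or choose another clone.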